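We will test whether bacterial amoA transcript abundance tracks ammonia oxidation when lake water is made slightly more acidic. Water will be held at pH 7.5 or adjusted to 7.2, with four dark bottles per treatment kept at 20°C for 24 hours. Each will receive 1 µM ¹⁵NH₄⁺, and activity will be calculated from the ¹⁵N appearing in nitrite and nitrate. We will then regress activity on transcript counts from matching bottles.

The activity difference across 0.3 pH units may be small enough to depend on the assay. In at least one lake with more bacterial than archaeal ammonia oxidizers, this shift lowers rates based on ammonium's initial label fraction by 10–15%, while ¹⁵NO₂⁻ isotope dilution shows no decline.

Using the initial fraction assumes it holds all day. If newly released ammonium dilutes the label more at one pH, that rate will be biased lower in all four replicates, distorting the regression. This has not been shown to cause the lake discrepancy, so we will test it in our bottles.

We will measure ammonium concentration and ¹⁵N fraction at 0 and 24 hours in both treatments. We will estimate each treatment's mean fraction by averaging its two values, then calculate:

Rate = ¹⁵N gained in nitrite plus nitrate ÷ (mean fraction × time).

The regression will use these rates. If recalculation removes the pH difference, we will make no claim of inhibition, whatever the transcripts do. If the difference persists, we will confirm it in newly collected water before linking it to transcription.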